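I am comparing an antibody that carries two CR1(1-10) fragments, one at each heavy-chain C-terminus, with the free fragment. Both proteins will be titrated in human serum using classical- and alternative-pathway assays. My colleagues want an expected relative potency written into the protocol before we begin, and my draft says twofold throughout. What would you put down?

Write a separate expectation for each pathway. Calculate R = IC50(monomer) / IC50(fusion) from same-plate curves, using moles of intact protein and matched serum dilution. Expect about 2 in the classical assay but roughly 6 to 12 in the alternative assay. Counting fragments misses that extra gain, which probably arises because tethered units grip neighboring C3b molecules. The C4b-based classical convertases show no comparable synergy. A blanket twofold target could therefore reject good protein and accept protein that has lost bivalency. Confirm both expectations with verified material.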